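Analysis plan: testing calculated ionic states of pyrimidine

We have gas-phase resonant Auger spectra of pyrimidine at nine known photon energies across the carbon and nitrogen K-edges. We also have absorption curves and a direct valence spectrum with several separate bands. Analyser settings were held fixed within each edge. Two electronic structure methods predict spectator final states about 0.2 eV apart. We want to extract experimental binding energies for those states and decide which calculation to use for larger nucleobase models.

The ranking depends on the energy reference, so we will first establish which valence band best preserves its vibrational envelope on resonance. We will not default to the first band's origin. Motion in the core-excited state redistributes vibrational intensity and can leave that origin unidentifiable. Taking an excited level for it would lower every binding energy by one to a few tenths of an eV, enough to favour the wrong calculation. Edge alignment and fits using the direct vibrational spacings are vulnerable to the same distortion.

1. We will calibrate the direct spectrum, where the adiabatic origin is a suitable standard.
2. At all nine photon energies, we will overlay each isolated participator (one-hole) band on its direct counterpart, matching resolution and freeing height and offset.
3. Separately for each edge, we will select the least altered band that retains a measurable, recognisable peak, even if another is sharper in the direct spectrum.
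4. We will take that peak's binding energy, BE_ref, from the same feature in the direct spectrum. An adiabatic value applies only if it coincides with the peak.
5. We will measure its position, KE_ref, in each resonant spectrum and add Δ = (hν − BE_ref) − KE_ref to all kinetic energies. Spectator binding energies then equal hν minus the corrected kinetic energies.

Support for this approach is qualitative and comes from one molecule, so we will check it here. If Δ follows the absorption profile at fixed settings, the reference is probably moving. Any distorted band must also lack signal below its adiabatic binding energy, apart from broadening and hot bands. An origin that stays clearly identifiable is acceptable. If no band is stable, we will obtain calibrant gas or off-resonance spectra with identical settings.

We will rank the calculations only if their difference exceeds our uncertainty, including the precision of BE_ref and residual shape changes.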